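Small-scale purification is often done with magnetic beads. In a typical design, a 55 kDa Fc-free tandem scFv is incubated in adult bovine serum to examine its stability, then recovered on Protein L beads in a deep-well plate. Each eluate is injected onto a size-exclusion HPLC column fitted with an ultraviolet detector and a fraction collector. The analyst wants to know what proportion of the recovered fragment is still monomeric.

Treat each eluate with Protein G beads and keep the supernatant for injection. First neutralize it and exchange it into PBS at pH 7.2. The beads then withdraw bovine IgG, leaving a fragment without an Fc in solution. Confirm with purified fragment that yours does not bind, and use ELISA to determine depletion as 1 − (final IgG mass / initial IgG mass).

Direct injection is unreliable because an ultraviolet detector counts every protein. Although Protein L is listed as unreactive toward bovine immunoglobulins, carried-over IgG can masquerade as product oligomer. Albumin–product complexes also elute early, while a bovine kappa species near 50 kDa can inflate the monomer area. Protein G cannot be trusted to clear either.

Therefore, examine about 500 ng of each collected fraction by nonreducing 8% electrophoresis and silver staining. A 50 kDa band that becomes 25 kDa upon reduction suggests light-chain dimers. Identify albumin and product by immunoblot before assigning peaks. Carryover on beads is not well characterized, so also process serum without added fragment, remembering that this blank cannot reveal product complexes.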